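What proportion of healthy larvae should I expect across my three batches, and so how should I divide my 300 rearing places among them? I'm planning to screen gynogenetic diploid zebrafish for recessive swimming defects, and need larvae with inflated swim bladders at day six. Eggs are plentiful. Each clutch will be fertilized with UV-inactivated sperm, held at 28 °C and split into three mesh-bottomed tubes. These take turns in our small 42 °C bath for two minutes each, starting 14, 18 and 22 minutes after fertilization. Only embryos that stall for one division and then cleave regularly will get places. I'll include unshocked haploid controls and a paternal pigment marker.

The three tubes share a clutch, a bath and a two-minute exposure, which makes 100 places each look natural. Yet the first cell cycle at 28 °C is short, and shocks beginning at 14, 18 and 22 minutes strike different stages of it. Pronuclear events, spindle assembly and centrosome duplication need not be equally sensitive to heat. Taking turns in the bath therefore creates three treatments, which may differ both in how often they double the genome and in how much other damage they cause.

Plentiful eggs and selection for a single stalled division largely deal with the first difference, since an inefficient timing can still fill its places. They do not settle the second. A stall followed by regular cleavage is evidence of doubling, but an embryo can pass that test and still carry chromosomal or cytoplasmic damage that prevents swim bladder inflation. The healthy fraction among selected embryos could consequently differ substantially between tubes.

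The pigment marker addresses paternal contribution, and the unshocked controls show the haploid phenotype, but neither measures late heat injury. Mothers also vary, because complete homozygosity exposes their recessive burdens. One unlinked lethal allele alone removes about half the offspring. Splitting every clutch balances this across timings, although it prevents any dependable overall percentage from being predicted. The gaps between shocks should allow a regulated bath to recover, making embryonic stage the greater concern.

No single healthy proportion can thus be assumed, and an equal division risks spending two thirds of the places on inferior treatments. Learning the difference takes only six days, and it matters especially in a screen where heat injury could mimic a swimming defect.

Before committing the places, rear about 50 selected embryos per timing in dishes, drawn evenly from the same few clutches, and score the fraction with inflated swim bladders on day six. If one timing is clearly best across clutches, shock subsequent batches at that time and give it all 300 places. If the leading timings are indistinguishable, divide the places equally among those, using their measured fractions as the forecast.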